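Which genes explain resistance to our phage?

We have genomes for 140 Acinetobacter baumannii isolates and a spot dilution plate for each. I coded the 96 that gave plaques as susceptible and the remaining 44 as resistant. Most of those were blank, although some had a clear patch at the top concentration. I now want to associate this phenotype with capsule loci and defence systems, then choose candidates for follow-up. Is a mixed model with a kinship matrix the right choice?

Best answer: First check whether the phage multiplies on those 44 isolates in broth, counting its progeny on a different strain where it plaques well. A. baumannii can support replication despite a blank lawn, and a clear patch can occur with or without replication. Your model could therefore find genes for poor plaquing that you would mistake for barriers to infection. More spot plates would carry the same bias.

1. Choose an indicator with easily counted plaques from your 96 positives, which need no further testing.
2. Dilute an overnight culture of each doubtful isolate 1:100 into 6 ml LB, in triplicate. Add phage to about 10^4 PFU/ml and shake at 37°C.
3. Alongside, run a known host with phage, phage alone to track carryover, and each isolate alone to expose prophages or inhibitors that affect the indicator.
4. Continue for three days, moving 1:100 into fresh LB daily.
5. Sample before each transfer and at the finish. Filter out the cells and titre on the indicator.

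After k transfers, unreplicated input is at most P0/100^k, where P0 is the starting titre. That means about 1 PFU/ml at the finish, whereas a 5 µl spot detects 200 PFU/ml. With clean controls, label detectable titres well above carryover "replicates in liquid". If the phage vanishes while thriving on the known host, use "no infection detected". Retest late or single-flask amplification from the original stock, since it may come from phage mutants.

OD600 curves are no shortcut, because a phage can multiply without slowing the culture. Nor can you apply a standard correction, as there is too little evidence on how often lawns miss hosts.

Then fit your mixed model to plaquing and broth replication as separate phenotypes, counting the plaque formers as hosts. Draw your resistance candidates from the contrast between hosts and isolates with no infection detected.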